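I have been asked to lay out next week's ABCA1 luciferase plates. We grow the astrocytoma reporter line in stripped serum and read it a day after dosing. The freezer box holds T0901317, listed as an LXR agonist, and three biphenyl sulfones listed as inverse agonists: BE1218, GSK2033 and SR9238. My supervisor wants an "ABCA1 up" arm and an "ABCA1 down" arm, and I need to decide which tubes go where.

Ordinarily I would sort by label and scaffold, but neither establishes direction at a promoter. BE1218 can partially activate this reporter while its two relatives suppress it, so pooling them could hide both effects. That evidence is limited, so my own cells must decide. I will run concentration-response curves up to 1 µM and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At our working dose, positive scores go up, negative scores go down, and anything within replicate error of zero stays unassigned. SRC1 coactivator recruitment to LXRβ will be my supporting evidence.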